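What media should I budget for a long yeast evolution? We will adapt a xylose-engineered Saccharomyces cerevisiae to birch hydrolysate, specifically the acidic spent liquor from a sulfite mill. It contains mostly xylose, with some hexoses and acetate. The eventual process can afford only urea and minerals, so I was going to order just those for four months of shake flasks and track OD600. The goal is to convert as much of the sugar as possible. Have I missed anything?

Add yeast extract and xylose assays to the order. Yeast evolved in this kind of liquor with urea and minerals becomes tolerant but stays at low density. Even a fast starter can consume the hexoses and acetate and leave nearly all the xylose, and buying extract for the finished strain will not fix it. Evolving with extract to high density gives some lines that consume xylose back in the cheap medium. It may be that lean cultures stall too early for xylose use to be rewarded, or that the difference lies mainly in how dense cultures are when transferred.

Here is what to cost.

1. Since your strain and mill could differ, begin with the parent in the strongest liquor it tolerates, with each supplement, and measure xylose at transfer time. Cheap medium alone will do if it finishes the xylose and continues to as strength rises.

2. Otherwise, run several parallel lines with 10 g/L yeast extract, and let them reach an OD600 of about 20 or more before every transfer. This is the essential expense, and the supplement and density rule go together.

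3. Start at 10–20% liquor and work toward 90%, stepping up when lag and yield stop improving. A workable schedule adds 20 g/L xylose below 30% liquor and 10 g/L from there to 50%.

4. Screen isolates from every line in 80% liquor with urea and minerals. Some that thrive on extract will do badly, and even useful ones will lag longer without it, so record final density too.

5. Measure the finalists' xylose consumption in liquor with the production supplement at production pH. Clean xylose medium is a false economy, because isolates that leave the sugar in liquor still grow on it there.

Six 50 mL lines over forty passages need 12 L of medium, which is just 120 g of extract. Order a 250 g jar along with your urea.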